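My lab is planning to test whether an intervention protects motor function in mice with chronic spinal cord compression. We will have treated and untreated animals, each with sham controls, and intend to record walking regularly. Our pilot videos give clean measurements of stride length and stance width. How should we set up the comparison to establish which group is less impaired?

Build in a way to distinguish soreness from weakness. Both can shorten strides and widen stance, so an intervention that preserves capacity but increases pain could appear to damage movement.

1. Assess nociception with gait in everyone, before surgery and every two weeks. Allow an hour to acclimatize, apply a 0.4 g von Frey filament ten times per paw, and average three tail flick latencies. Omit mice with over two baseline withdrawals from pain analyses.

2. Finish with swimming at 25–30°C, where the paws bear little load. Calculate speed from unbroken swims that avoid the walls.

3. Introduce rotarod only at the end, as a precaution against unintended rehabilitation. After five daily 30-minute sessions at low speed, average three trials ramping from 3.5 to 35 rpm, with a 500-second limit.

4. Rank capacity by those two tasks against matched shams, presenting gait and pain separately.

Poor gait with poor performance supports a motor deficit. Poor gait with superior performance and hypersensitivity suggests guarding. That explanation is not firmly established, so test it by rerecording gait under non-sedating analgesia.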